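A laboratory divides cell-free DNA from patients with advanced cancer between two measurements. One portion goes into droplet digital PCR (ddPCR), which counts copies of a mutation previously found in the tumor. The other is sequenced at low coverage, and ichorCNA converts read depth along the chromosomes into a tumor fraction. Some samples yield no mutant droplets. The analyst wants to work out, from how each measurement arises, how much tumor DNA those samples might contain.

1. Begin with the molecules. Let f be tumor fraction. If every tumor cell carries one mutant copy at a diploid locus, the allele fraction is v = f/2. This is why a 0.1% detection limit seems to imply f < 0.2%.

2. Relax the assumption. If only a share c of tumor-derived genomes carries the mutation, v = cf/2. A small c allows a large f with almost no mutant copies. Assay failure also breaks the link. A negative result therefore cannot cap f.

3. Account for sampling. A nanogram holds about 300 haploid genomes, so m nanograms supply an average of 300mv mutant molecules. The Poisson probability of none is exp(−300mv). For 5 ng and an expected v of 0.05, this is exp(−75), which rules out scarce input but leaves the cause open.

4. Turn to read depth. Against a diploid baseline, a segment with n tumor copies has relative depth of about 1 + f(n − 2)/2. One extra copy at f = 0.05 raises depth by just 2.5%.

5. Add measurement error. Such small shifts can be lost in, or imitated by, uneven coverage. In practice, estimates may collapse to zero despite tumor DNA, or settle near 5% even at 6× with low-purity initialization. Why laboratories differ is untested, so the floor must be measured.

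6. Measure it by running healthy samples outside the reference panel and independently established low-burden patient samples through the same workflow. Patients may read several points higher than donors. Check within quartiles of ddPCR-positive samples whether estimates keep declining with v, and call any flat region unquantifiable.

7. Combine the results. A value far above the floor is neither excluded by ddPCR nor readily explained by background, so treat it as plausibly real. Seek confirmation in matched tissue, adjacent draws and clinical course. Another copy number estimator using the same reads cannot supply independent proof.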